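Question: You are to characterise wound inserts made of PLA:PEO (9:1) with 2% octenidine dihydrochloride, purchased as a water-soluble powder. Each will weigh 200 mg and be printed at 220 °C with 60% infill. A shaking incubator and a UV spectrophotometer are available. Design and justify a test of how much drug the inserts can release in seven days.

Model answer: The substance being measured has a thermal history that the purchased powder lacks. A release test reflects the carrier only while the medium has spare dissolving capacity, and processing can remove that margin by changing the substance. Choosing water from the powder's description would make these inserts appear to release almost nothing, and a useful formulation could be rejected.

Printing temperatures near 220 °C can make octenidine dihydrochloride poorly water-soluble without inactivating it, perhaps through HCl loss. Sink conditions must therefore be based on heated drug.

Expose powder to the filament extrusion conditions and then to 220 °C for five minutes. Determine its solubility at 37 °C in 2 wt% Tween 20. With 4 mg per insert, 20 mL suffices if solubility reaches 0.6 mg/mL, and otherwise the volume must rise. Shake at 100 rpm and 37 °C, taking 1 mL samples from 1 to 168 hours, replacing each and correcting for the drug removed. Read at 280 nm with standards in each medium and drug-free inserts as blanks. Include water and simulated wound fluid, because surfactant probably overstates delivery to a wound, and report the Tween result as the releasable amount.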